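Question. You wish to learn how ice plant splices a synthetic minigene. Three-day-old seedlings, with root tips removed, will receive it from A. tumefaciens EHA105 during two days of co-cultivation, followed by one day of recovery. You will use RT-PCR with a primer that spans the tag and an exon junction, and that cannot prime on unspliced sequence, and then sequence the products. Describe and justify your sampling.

Model answer. Carry-over of bacterial plasmid is the obvious worry, but the junction primer cannot amplify it.

The less obvious issue is that the procedure draws attention to an injured part, whereas the assay needs an expressing part. An injury can improve delivery to an organism without the injured tissue making any product, possibly because susceptibility varies between tissues. Sampling there confuses an absence of expression with a failure of whatever is being tested.

Here, root RNA could yield no band, and the minigene would wrongly be judged unspliceable when there was little or no transcript to splice. Whole seedlings would probably dilute the signal.

The tissue to take is the cotyledons. It is known from staining, and could not be deduced from the protocol, that EHA105 gives expression mainly there and none visibly in roots, even though removing the tip raises the transformation rate. I would therefore keep the cut, and after recovery excise, blot and freeze the cotyledons alone. I would pool enough pairs to reach the target mass without overloading the column, include reference, no-RT and spliced-template controls, and confirm the expressing organ in a parallel batch given intron-containing GUS.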